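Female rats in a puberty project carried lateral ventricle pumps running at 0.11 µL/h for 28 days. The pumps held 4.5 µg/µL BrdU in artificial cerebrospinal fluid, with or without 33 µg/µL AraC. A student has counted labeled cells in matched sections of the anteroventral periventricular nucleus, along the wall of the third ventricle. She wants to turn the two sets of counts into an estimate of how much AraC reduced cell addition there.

A cell enters the count if its progenitor took up BrdU while copying DNA and it survived until collection. Let N be the number of new cells normally present and p the fraction labeled and sampled. The expected control count is then pN. If AraC removes a fraction k and leaves p unchanged, the expected treated count is pN(1 − k). Dividing gives:

k = 1 − (mean AraC count ÷ mean control count).

Both p and k depend on drug reaching the progenitors. In lateral regions such as the medial amygdala, limited evidence suggests that ventricular delivery leaves both near zero. Those targets need systemic BrdU and a separate test of the inhibitor.

This nucleus, however, borders the ventricle, where co-infusion works. Multiplying each concentration by 2.64 µL per day gives about 12 µg of BrdU and 87 µg of AraC daily, a suitable regimen for this site.

The student can use her counts as they stand. She should obtain one value per rat, average within groups, apply the formula, and report k with a confidence interval.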